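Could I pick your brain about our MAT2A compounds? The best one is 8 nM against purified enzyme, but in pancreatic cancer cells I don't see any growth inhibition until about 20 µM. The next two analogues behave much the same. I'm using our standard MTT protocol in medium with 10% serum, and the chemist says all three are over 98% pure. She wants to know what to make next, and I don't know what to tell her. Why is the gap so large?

My best bet is that your assay is missing the biology. MAT2A inhibitors mainly slow MTAP-deleted cells, and often need five to seven days or longer, so a standard 72-hour MTT can miss them. The effect at 20 µM may well be off target. Check your line's MTAP status, then count cells after seven days, seeding sparsely and refreshing compound midway. MIA PaCa-2 is a suitable deleted line, and AG-270 is a good positive control.

The next possibility is low free drug inside the cells, through poor permeability, efflux, serum binding or precipitation. Cells also upregulate MAT2A when it's inhibited, which can blunt the response.

The quickest way to separate these is to measure cellular SAM by LC-MS after 6 and 24 hours, across 1 nM to 20 µM. A SDMA western blot after three or four days is a less direct substitute. If SAM falls at nanomolar doses, the compounds work and the model needs changing. If it falls and rebounds, blot for MAT2A. If only AG-270 lowers it, repeat the short treatment in 2% serum, and get solubility and Caco-2 permeability and efflux data.

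Ask your chemist to hold off on potency until you have that result. A big serum shift would call for lower lipophilicity, while poor entry or efflux would call for fewer hydrogen bond donors and less polar surface area.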